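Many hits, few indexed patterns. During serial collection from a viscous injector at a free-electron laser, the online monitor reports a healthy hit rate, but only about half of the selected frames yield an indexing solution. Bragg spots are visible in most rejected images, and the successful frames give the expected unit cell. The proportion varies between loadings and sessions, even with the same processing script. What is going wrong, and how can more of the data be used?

My best bet is that the indexer is getting poor peak lists, because fixed settings cannot follow the changing background and crystal density of each loading. Indexing half the hits is quite ordinary for a viscous jet, and the correct cell is reassuring, but more is probably recoverable. The quickest diagnosis is to overlay the found peaks on about fifty rejected frames and compare peak counts for indexed and rejected images.

If peaks sit on carrier rings, jet streaks or hot pixels, or real spots are missed, mask the artefacts and retune for each loading. In CrystFEL, try peakfinder8 on a thousand hits, scanning signal-to-noise from 4 to 7 with a minimum of one or two pixels per peak. Frames with fewer than about 15 real spots will often remain unindexable.

If the rejected frames are crowded, you probably have several crystals per shot. Use XGANDALF with the known cell and multi-lattice indexing enabled, followed by MOSFLM or TakeTwo. If your carrier is cubic phase, compare sample temperatures and beam-on video between sessions, since a colder, stiffer stream can widen and form lumps under the pulses, putting more crystals in the beam. That can lower the fraction indexed while giving more indexed frames overall. For future loadings, mix more evenly, and dilute with blank carrier only if overlaps still cost you indexed frames per shot. With randomly dispersed crystals, single-crystal yield peaks near 63% hits, and overlaps alone would explain losing half only at around 70% hits.

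If clean, single patterns fail, and the rate jumps after nozzle changes or between sessions, suspect geometry. Refine the beam centre and detector distance for each block of runs, and check that the per-shot photon energy is being read. Scanning the distance in 0.2 mm steps should reveal an optimum with narrow, symmetrical cell distributions.

If those checks pass, index the rejects without a reference cell. Your successes may show the expected cell simply because the script discards everything else, including dehydrated crystals or a second form. Merge any distinct population separately. Smeared or split spots instead suggest damage, which calls for gentler mixing and carrier equilibrated with mother liquor.

Judge each change by CC1/2 and Rsplit as well as the number indexed, since loose tolerances can raise the count by admitting wrong solutions.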